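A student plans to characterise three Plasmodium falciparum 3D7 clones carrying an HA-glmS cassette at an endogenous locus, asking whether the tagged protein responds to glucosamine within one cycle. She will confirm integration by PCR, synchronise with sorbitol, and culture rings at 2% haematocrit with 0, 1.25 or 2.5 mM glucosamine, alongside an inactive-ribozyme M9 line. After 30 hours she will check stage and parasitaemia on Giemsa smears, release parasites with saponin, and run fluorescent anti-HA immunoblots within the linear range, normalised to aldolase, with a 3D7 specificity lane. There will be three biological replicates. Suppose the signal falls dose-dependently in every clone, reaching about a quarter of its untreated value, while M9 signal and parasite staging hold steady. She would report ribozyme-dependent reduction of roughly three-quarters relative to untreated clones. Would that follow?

A fall to one quarter within 30 hours has to be achievable by a ribozyme that destroys messenger RNA while leaving existing protein intact. If decay alone were responsible, the protein would need a half-life of roughly 15 hours or less. However, rings growing into late trophozoites or schizonts increase their protein content severalfold, so much of the untreated signal can be made during the experiment. Reduced synthesis could therefore produce this difference even for a stable protein, and the comparison with untreated cultures requires no assumption about degradation.

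Exhaustion of the inducer or medium seems unlikely. Each millilitre contains up to 2.5 micromoles of glucosamine and roughly 200 million red cells, of which only a few percent would ordinarily be infected. Glucose, at about 11 mM in standard medium, competes for uptake, but it does so equally in every line and should last 30 hours at ordinary parasitaemia. The graded response also indicates that an effective amount of glucosamine reaches the parasites.

Toxicity is a more serious candidate, since delayed development could lower a stage-dependent protein without any cleavage. Giemsa staging might miss a delay of a few hours, but the M9 line carries the same tag and receives the same doses, so its signal should then fall too. Its stability argues against delay, general suppression of translation and a glucosamine effect on aldolase. Agreement among three clones makes a clonal peculiarity improbable.

The measurement itself could mislead if bands saturated or the loading control mainly reflected host material. A fourfold difference is comfortably measurable within the stated linear range, saponin removes most red cell cytosol, and parasite aldolase corrects for recovery. The untagged 3D7 lane establishes that the band depends on the tag.

The conclusion would follow with high confidence, and the remaining risk of an artefact is small. She can report, as planned, a ribozyme-dependent reduction of roughly three-quarters relative to untreated clones under the tested conditions of 2.5 mM glucosamine for 30 hours.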